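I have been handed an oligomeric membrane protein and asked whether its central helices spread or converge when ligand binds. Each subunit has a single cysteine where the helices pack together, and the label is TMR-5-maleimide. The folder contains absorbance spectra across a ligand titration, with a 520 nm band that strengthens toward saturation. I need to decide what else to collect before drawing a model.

My first thought is that more stacked dye means closer helices. But stacking also requires the dyes to turn face to face, and mine are attached almost directly to packed helices. Loosening could let them align even as the sites move apart. These spectra therefore fit either model.

I need a separate proximity readout, and homo-FRET provides one because transfer between identical dyes depolarizes their emission. I will label one batch at 0.05–0.1 dye per subunit and another at 0.4–0.6, then titrate both. At each point I will calculate r = (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH and the letters give the excitation and emission polarizer directions.

The sparse batch should stay flat, or ligand is affecting individual dyes. I also need constant mean lifetimes across batches and concentrations, since quenching can raise r. If both checks pass, a heavy-batch value climbing toward the sparse value means spreading.

Support for stacking on opening is narrow, so I will assign the band's meaning from known states and keep it as a marker.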